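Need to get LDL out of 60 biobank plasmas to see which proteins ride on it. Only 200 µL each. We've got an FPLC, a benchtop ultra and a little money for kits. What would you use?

I'd use sequential flotation in the benchtop ultra. It handles batches, whereas FPLC alone leaves LDL mixed with large proteins such as IgM and fibrinogen.

Bring each plasma to 1.019 g/mL with KBr and EDTA, spin at about 400,000 g for 3 hours at 10 °C, and remove the top layer. Adjust the remainder to 1.063, spin again and collect the floating LDL. Refloat once to reduce albumin, then desalt for mass spectrometry.

Salt and spinning strip some loosely bound proteins, so if those matter most, use Superose 6 followed by apoB immunocapture. Skip precipitation kits, which bring down contaminants, and buy desalting columns.

Either method can miss apoF, which gradually leaves LDL at −80 °C. If you need it, run whole plasma on Superose 6 and sum apoF in the LDL and released (about 96 kDa) peaks by ELISA, as an estimate only.

Practise on spare frozen plasma first, match storage times between groups, randomise samples across batches and include blanks. Watch for apo(a), since some Lp(a) will come along.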